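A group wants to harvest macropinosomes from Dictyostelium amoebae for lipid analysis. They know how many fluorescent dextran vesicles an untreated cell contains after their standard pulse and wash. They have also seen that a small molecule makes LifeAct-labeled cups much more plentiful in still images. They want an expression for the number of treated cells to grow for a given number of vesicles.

Let cups start at rate r per cell, last a mean time τ, and close successfully with probability f. At steady state, a snapshot contains

C = rτ

cups per cell. A pulse of length t, neglecting vesicle fusion and loss, produces

V = rft = Cft/τ

vesicles per cell. The treated-to-control ratio is therefore

V₁/V₀ = (C₁/C₀)(f₁/f₀)(τ₀/τ₁).

Still images supply only the first factor. Tripling lifetime alone triples cups and adds no vesicles. The two readouts do diverge in intact Hydra, where 50 µM GdCl3 markedly increases cups with no detectable gain in dextran-filled macropinosomes after 20 minutes. That evidence is limited, its cause is unresolved, and amoebae may behave differently.

For a target of T vesicles, grow N = T/V₀ cells, allowing for harvest losses as usual. Dividing N by an assumed k-fold gain that never materializes leaves only T/k vesicles.

Substitute V₁ only after measuring a gain directly. Pulse treated and control cells in parallel, wash, and count filled vesicles in at least three independent preparations, analyzing cells as nested within preparations.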